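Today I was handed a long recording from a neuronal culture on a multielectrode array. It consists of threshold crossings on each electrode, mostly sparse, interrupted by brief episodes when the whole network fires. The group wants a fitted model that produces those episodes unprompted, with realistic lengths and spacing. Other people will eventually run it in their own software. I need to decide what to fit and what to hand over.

My first instinct is a coupled Poisson GLM with an exponential link. It could predict the next bin nicely, yet it would probably fail to burst on its own spikes. I need a high state that sustains itself, and a way out of it.

I'll bin at 10 ms and set the mean count to λ = λmax/(1 + exp(−H))^γ, fitting λmax and γ. H is the bias plus filtered spikes, minus adaptation.

I'll fit with negative-binomial counts, whose variance is λ + λ²/r. The shape r should sit near the count dividing quiet from bursting, so I'll fix it at five times the median electrode's mean count.

In place of self-history filters, I'll use adaptation variables, c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count. About five fitted timescales and gains, shared across electrodes, should supply the refractory spell after each burst.

The thing I most need to remember is where the noise acts. I would have guessed that it ignites bursts, but the λ²/r term hardly matters at quiet rates. Inside a burst it produces both huge counts and many zeros. Saturation blunts the huge counts, whereas consecutive zeros can bring the network down. So the noise appears to be the way out, even with adaptation present.

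If someone runs my parameters with Poisson draws, I therefore expect frequent, overlong bursts. If they refit under Poisson, I expect hardly any, apparently because the couplings no longer hold the high state.

I'll validate in free runs against recorded durations, sizes, intervals and activation order. The handover will specify a fresh g ~ Gamma(shape r, scale 1/r) per electrode and bin, followed by Poisson(gλ).

Support for this picture is narrow and qualitative, so I'll simulate both samplers before quoting any amount of lengthening.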